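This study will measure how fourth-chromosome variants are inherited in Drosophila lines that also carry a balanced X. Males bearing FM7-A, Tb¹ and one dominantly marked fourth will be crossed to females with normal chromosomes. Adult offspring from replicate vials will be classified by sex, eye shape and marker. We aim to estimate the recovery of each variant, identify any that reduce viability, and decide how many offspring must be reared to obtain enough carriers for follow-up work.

We will not treat departure from 1:1 as evidence against a variant, because the balancer can produce it unaided. FM7-A is a translocation comprising Ts(1), marked with Bar and Tubby, and Ts(4), an unmarked fourth holding the rDNA and essential X tip. Fathers will be recorded as Ts(1)/Y; Ts(4)/marker. They require Ts(4) and cannot be made homozygous for a variant. Their marked daughters normally lack it and have a single X tip.

Viability conclusions will therefore rest on parallel crosses using FM7c stocks free of Ts(4).

For FM7-A crosses, the sexes will be analysed separately. The expected marked fraction of daughters is p = tv/(tv + 1 − t), where t is the marked proportion of Ts(1) sperm and v is those daughters' relative survival. Values of 0.5 give a provisional one third. Evidence for v is thin and t is unmeasured, so the true fraction could be much smaller. Daughter counts alone cannot separate the two.

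A pilot will estimate p with a 95% confidence interval. To obtain N carriers, we will rear N/L daughters, where L is the lower limit.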